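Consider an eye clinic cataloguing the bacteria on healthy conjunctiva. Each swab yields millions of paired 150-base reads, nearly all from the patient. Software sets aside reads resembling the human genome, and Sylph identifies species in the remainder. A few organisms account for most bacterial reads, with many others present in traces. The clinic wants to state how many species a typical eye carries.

Suppose species i has nᵢ supporting read pairs and detection needs roughly t. If filtering retains a fraction qᵢ, richness R is the number of species satisfying qᵢnᵢ ≥ t.

Local alignment accepts short human matches, lowering qᵢ even after end-to-end cleaning. Abundant species remain above t, while marginal ones cross it. Each crossing subtracts a whole species but almost no abundance. Richness can therefore collapse while Bray-Curtis dissimilarity stays small. Viral simulations measure q for other genomes and cannot exclude this.

Since qᵢ is unknown, measure its consequence. Filter real swabs against T2T-CHM13 with default end-to-end Bowtie2 and, separately, with `--very-sensitive-local` on unpaired mates. Keep pairs whose mates both survive, profile identically, and calculate for each swab:

L = 1 − R(sensitive) / R(default).

For nasal material, expect L around two-thirds. Its value for conjunctiva needs checking.

Because nᵢ may include misassigned human reads, neither R is necessarily correct. Align discarded reads to both genomes to investigate, report both counts, and compare only eyes filtered alike.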